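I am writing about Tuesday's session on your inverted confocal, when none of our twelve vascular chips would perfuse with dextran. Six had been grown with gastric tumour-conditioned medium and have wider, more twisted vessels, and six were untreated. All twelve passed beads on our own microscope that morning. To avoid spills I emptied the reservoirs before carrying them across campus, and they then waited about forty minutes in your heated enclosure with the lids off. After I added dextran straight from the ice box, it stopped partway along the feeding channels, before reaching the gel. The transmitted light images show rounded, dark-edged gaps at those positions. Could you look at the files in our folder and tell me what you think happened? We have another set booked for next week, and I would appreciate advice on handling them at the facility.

I can't open your folder from here, but the rounded, dark-edged gaps you describe are almost certainly air bubbles blocking the feeding channels. Emptying the reservoirs and leaving the chips warm and uncovered would let air enter as the ports dried, and adding dextran then trapped it. Cold solution may have contributed by releasing gas as it warmed. Both groups passed beads and then failed alike, so the tumour medium is unlikely to be responsible.

For next week, I suggest the following:

1. Carry the chips with medium in the reservoirs, capped or sealed, in a closed box with damp tissue.
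2. Keep waiting chips covered, ideally in a humidified incubator, and bring them out one at a time.
3. Warm the dextran to 37 °C for at least 30 minutes, protected from light.
4. Leave a little medium over each port and add dextran liquid to liquid, stopping at the pipette's first stop.
5. Check the channels in transmitted light before loading, and try one untreated chip first.

If a bubble appears, fill one port with warm medium and gently draw it out from the other end of the same channel. Avoid pushing hard, which can detach the gel.

If you still have Tuesday's chips, they would be useful for rehearsing this, though I wouldn't trust their permeability values after possible drying.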